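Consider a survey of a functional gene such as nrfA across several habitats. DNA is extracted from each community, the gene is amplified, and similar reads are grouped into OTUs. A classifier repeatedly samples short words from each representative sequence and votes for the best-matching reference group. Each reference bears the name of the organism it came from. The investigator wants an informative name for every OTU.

Gene transfer, duplication, and loss can spread one gene clade across several phyla. An OTU's votes therefore divide among those phyla. Support for a label is the sum of the votes beneath it, so perhaps only Bacteria passes the cutoff. To collect those votes usefully, the clade must head the hierarchy. Hence, assign references to clades on a protein tree, prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` onward), and classify again. The clade can now pass even when no phylum does. Labels cannot separate sequences already merged by greedy clustering, so form the OTUs with OptiClust.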